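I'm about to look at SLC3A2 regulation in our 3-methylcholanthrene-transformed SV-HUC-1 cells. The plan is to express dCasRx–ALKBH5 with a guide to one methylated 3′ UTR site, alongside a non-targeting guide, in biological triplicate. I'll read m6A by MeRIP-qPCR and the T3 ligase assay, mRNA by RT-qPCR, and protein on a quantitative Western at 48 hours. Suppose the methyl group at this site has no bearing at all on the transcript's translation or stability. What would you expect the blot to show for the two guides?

If the methyl group affects neither translation nor stability, removing it gives me no reason to expect a change in protein. So I need to ask whether anything else about the targeting guide would move the band.

My first thought is that dCasRx–ALKBH5 is a bulky protein, and expressing it could burden the cells or demethylate RNA indiscriminately. Both arms express the same fusion, though, so those effects should be shared. What the non-targeting guide doesn't match is the fusion sitting on the SLC3A2 message, where it could displace a microRNA complex or an RNA-binding protein. But dCasRx doesn't cut its target, and in the 3′ UTR it is out of the path of scanning and elongating ribosomes. Its guide covers only about 20 to 30 nucleotides, so it would have to mask an important element on a large fraction of transcripts to shift protein by the roughly 20 to 30% a Western can reliably resolve. That can happen, but nothing here points to such an element.

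I also wonder whether the tethered enzyme could strip neighbouring m6A sites that do matter. That requires another site within reach, with a real regulatory role, to be substantially demethylated. Editing is usually partial, and existing SLC3A2 protein would buffer a modest change in synthesis over 48 hours, so I think a visible effect is unlikely.

I would expect the blot to show essentially the same SLC3A2 level with both guides, with a normalised ratio near 1 and unchanged mRNA. If editing works, the T3 ligase assay should still show reduced methylation at the site, and MeRIP-qPCR should fall to the extent that this site dominates its signal. If a reproducible protein difference did appear, I would use the same guide with catalytically dead ALKBH5 to separate binding from demethylation.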